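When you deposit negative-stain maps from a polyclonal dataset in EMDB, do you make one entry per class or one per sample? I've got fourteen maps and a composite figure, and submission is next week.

I'd make one entry per sample, meaning each donor, time point and antigen combination, with a representative reconstruction as the primary map and the other classes as additional maps. That is common for negative-stain polyclonal work. Give a class its own entry if it supports a central claim or needs citing separately, since only the primary map gets the full display and validation. If your fourteen maps come from fourteen samples, that means fourteen entries.

A composite figure made by displaying segmented Fabs on one trimer doesn't need depositing. Deposit the reconstructions behind it, explain the assembly in the legend, and include a supplementary table linking each sample and epitope to its accession code and filename.

For each entry, gather the primary map, its two unfiltered half-maps, pixel size, contour level, particle count, resolution estimate, imaging details and a thumbnail. Label every additional map with its epitope, and check handedness and pixel size before uploading. Use coded donor identifiers throughout.

Start in OneDep now, finishing one entry and reusing its metadata for the others. Accession codes are issued on submission, but the validation reports that journals may request come after annotation, which can take longer than a week. Choose hold until publication, and have the maps ready to share privately with reviewers.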